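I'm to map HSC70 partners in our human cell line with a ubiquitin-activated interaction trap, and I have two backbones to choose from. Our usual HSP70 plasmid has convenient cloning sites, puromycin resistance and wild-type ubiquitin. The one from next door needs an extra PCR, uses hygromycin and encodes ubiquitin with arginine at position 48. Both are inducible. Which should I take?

The attraction of the first is that it suits a related bait. But the part that does the capturing is also a signal that cells act on, and their response can depend on the protein carrying it. Success with a relative is weak assurance.

Here the signal is ubiquitin, whose lysine 48 can seed chains recognised by the proteasome, and the carrier is HSC70, which helps deliver clients there. That is probably why HSC70 yields almost nothing with wild-type ubiquitin while HSP70, 85% identical, does fine. I would save one PCR and lose a list of perhaps a thousand partners.

So I'll take the second backbone, since K48R ubiquitin should be the default for these traps. I'll make a matched control lacking the last two glycines (ΔGG), plus a ubiquitin-only control. Before scaling up, I want a blot showing a conjugate ladder from the active K48R bait and none from ΔGG.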